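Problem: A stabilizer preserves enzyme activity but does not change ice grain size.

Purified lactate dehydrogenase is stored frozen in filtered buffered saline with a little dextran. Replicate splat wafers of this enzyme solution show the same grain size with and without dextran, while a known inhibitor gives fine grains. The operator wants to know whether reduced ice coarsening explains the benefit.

Accept the negative result. A splat assay can mislead when an additive protects cells but is tested without them, because cells may bring out inhibition. That situation calls for comparing additive plus cells with cells alone. Here the stored product is a purified enzyme solution, and that same solution was assayed, so there are no missing cells to add. Divide mean largest grain size with dextran by that without it, and give the uncertainty. Report no detectable inhibition at this concentration, then investigate other explanations, such as direct protein stabilization.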